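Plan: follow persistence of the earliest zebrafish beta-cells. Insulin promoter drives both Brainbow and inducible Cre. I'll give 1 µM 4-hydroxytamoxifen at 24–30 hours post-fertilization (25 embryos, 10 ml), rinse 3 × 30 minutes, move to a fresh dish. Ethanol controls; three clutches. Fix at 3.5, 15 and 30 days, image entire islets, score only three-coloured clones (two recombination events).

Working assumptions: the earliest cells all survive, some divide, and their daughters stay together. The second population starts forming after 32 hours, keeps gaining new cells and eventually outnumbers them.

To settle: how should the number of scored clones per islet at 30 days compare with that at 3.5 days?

I'm counting clones here, so a founder that divides still counts once, provided its daughters stay together and keep their colour. If every founder survives, the count can rise only through new labelling or through one clone being scored as two.

My first concern is the narrow gap between the end of treatment at 30 hours and the second population's arrival after 32 hours. 4-Hydroxytamoxifen is lipophilic, and some could remain in the yolk after rinsing. However, a new beta-cell must switch on the insulin promoter, accumulate Cre and complete two recombination events while the drug level is falling. Three rinses and a fresh dish should make that uncommon. More decisively, any such cells would mostly be labelled before 3.5 days and would appear in both counts. They might slightly contaminate the founder set, but to raise the later count appreciably, the drug would have to remain effective for many days in a growing fish in clean water. I find that unlikely.

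I also wonder about Cre activity without inducer, since the second population offers ever more cells in which it could occur. Requiring two events makes this much less troublesome than scoring any colour change, and ethanol controls examined at 30 days will show whether it contributes.

Finally, neighbouring clones of similar hue could be merged, or deep ones missed in the larger islet. With few labelled founders, a range of hues and whole-islet imaging, I would expect only an occasional miscount.

I therefore expect about the same number of scored clones per islet at 30 days as at 3.5 days, with a similar value at 15 days. Some single cells will become multicellular clones, and labelled cells will make up a shrinking share of the islet as the second population grows, but neither change alters the number of clones.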